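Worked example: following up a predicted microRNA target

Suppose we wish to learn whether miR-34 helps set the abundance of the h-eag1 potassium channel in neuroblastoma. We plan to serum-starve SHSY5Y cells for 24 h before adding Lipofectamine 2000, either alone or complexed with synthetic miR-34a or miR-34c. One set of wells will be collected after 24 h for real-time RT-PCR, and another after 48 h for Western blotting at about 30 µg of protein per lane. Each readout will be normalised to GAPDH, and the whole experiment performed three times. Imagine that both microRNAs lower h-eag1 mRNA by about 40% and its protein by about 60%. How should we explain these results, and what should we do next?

I picture the cells spending a day without serum, slowing their cycle, then taking up lipid and a large dose of RNA. The mock wells share the starvation and lipid, so those alone cannot explain the difference. Over the next day, the mimic loads into Argonaute and target messages decline, with protein following as existing channels turn over. A 40% mRNA fall followed by a 60% protein fall fits that sequence.

Could any duplex do this? Lipid alone doesn't test that, and two mimics sharing a seed are not independent checks. However, crowding Argonaute would generally release endogenous targets from repression, while stress would have to cut h-eag1 by more than half relative to GAPDH. At ordinary doses, that seems less likely than repression of a predicted target.

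I also ask what state the cells reach by 48 hours. miR-34 suppresses E2F activity and proliferation, and h-eag1 transcription responds to E2F1. Part of the fall could therefore be indirect, although that would still be regulation by miR-34.

I would conclude that added miR-34 most likely represses h-eag1, without yet claiming direct binding or translational inhibition from measurements taken on different days. Next I would compare wild-type and seed-site-mutant h-eag1 3′UTR reporters, include a non-targeting duplex, and measure E2F1 alongside. I would also inhibit endogenous miR-34, since a rise in h-eag1 would show that it normally helps set the channel's abundance.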